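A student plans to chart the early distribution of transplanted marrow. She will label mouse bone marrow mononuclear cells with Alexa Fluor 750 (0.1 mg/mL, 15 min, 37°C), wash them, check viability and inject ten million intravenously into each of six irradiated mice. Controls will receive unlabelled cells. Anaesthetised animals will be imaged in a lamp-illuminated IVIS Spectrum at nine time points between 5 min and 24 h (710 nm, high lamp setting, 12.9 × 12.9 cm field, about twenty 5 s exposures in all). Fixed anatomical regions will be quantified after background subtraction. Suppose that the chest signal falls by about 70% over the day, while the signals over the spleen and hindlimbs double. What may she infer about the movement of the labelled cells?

The same dye is excited repeatedly, so bleaching or phototoxicity could in principle contribute to a falling signal. However, twenty 5 s exposures total only 100 s, with filtered lamp light spread over about 166 cm². Allowing roughly a milliwatt per square centimetre gives about 0.1 J/cm² at the skin, and less at the cells. That is far too little to bleach this dye appreciably or harm the cells carrying it. All the regions are also illuminated together, and bleaching could not make the spleen and hindlimbs brighter.

She may therefore infer that the cells redistribute. Intravenously injected cells first lodge in the lung capillaries, and much of this population leaves over the following hours while labelled cells accumulate in the spleen and limb marrow. Because tissue depth and attenuation differ between regions, the percentages describe trends within each region and need not balance. The pattern is that of transient lung trapping followed by early homing to haematopoietic tissues.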